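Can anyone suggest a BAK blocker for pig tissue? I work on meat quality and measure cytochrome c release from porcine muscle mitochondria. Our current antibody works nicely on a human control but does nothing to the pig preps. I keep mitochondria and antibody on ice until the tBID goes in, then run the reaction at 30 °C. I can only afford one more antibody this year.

Yours may still work. Another species' BAK can bind slowly in the cold, possibly because a loop covers the site, and tBID then triggers release before the antibody gets hold.

Incubate 5 µg of antibody per 50 µL at 30 °C for 30 minutes, and add tBID afterward. Compare with ice for both species, and monitor leakage in warmed tubes without tBID, both with and without antibody. This helps 14G6 block mouse BAK, though one example guarantees nothing for pig. Look for protection together with a native gel shift before you go shopping.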